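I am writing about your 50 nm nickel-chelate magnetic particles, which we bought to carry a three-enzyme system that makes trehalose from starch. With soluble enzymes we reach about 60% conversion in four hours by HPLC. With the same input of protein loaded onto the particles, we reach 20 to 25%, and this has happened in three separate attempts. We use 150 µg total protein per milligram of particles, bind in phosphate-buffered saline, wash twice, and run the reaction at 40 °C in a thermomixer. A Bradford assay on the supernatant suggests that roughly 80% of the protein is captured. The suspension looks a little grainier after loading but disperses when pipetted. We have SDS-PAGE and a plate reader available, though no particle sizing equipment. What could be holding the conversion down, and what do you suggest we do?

The most likely cause is that starch cannot easily reach enzymes on crowded, clumped particles. Your loading is high, and the graininess suggests that proteins are bridging particles. Capturing 80% would by itself only lower conversion to roughly 50%.

I suggest trying 30, 60 and 150 µg protein per milligram, keeping total protein constant. Add 0.02% Tween 20, bath sonicate the particles before adding enzyme, and run the reaction at about 1,000 rpm with fully gelatinized starch.

These are the causes to distinguish, likeliest first:

- Access to starch is restricted. Compare bound and soluble enzymes on both starch and a short maltodextrin. If the gap narrows with maltodextrin, use the lighter loading, and either debranch the starch beforehand or leave the debranching enzyme, if you use one, in solution.
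- One enzyme is underloaded. Bradford measures only the total, so the missing 20% could be mostly one component. Run the input, supernatant, washes and particles boiled in sample buffer on SDS-PAGE. If one is depleted, load each enzyme separately and blend the particles by activity.
- One enzyme binds but loses activity. Add each soluble enzyme in turn to the loaded particles. Rescue by one that is well represented on the gel points to poor orientation, access or nickel inhibition. Try moving its tag or lengthening the linker, and test the free enzyme with 10 to 100 µM nickel salt.

I would do the add-back experiment first, as it identifies the limiting step in one afternoon. Include a soluble control at 80% input, and sample at one, two, four and 24 hours. Continued progress suggests slow access or too little enzyme, while an early plateau suggests inactivation. Keep EDTA and citrate out, and stay near pH 7 if your enzymes allow, because His-tag binding weakens below about pH 6.

If full immobilization still falls short, keep the affected enzyme soluble and recover the other two magnetically for reuse.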